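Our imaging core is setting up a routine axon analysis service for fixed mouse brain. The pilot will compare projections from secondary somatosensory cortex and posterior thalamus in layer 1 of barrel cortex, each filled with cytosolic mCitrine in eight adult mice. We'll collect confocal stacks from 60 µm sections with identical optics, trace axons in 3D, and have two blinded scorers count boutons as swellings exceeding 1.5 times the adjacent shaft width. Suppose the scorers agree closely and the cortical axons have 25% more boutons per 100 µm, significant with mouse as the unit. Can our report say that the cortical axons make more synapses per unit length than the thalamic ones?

What I'd have measured is swellings per unit length. To turn that into a ranking of synapse density, I need the number of synapses per counted swelling to be about equal in the two pathways. A shared error would cancel, so the question is whether the error could depend on the type of axon.

Blinding and close agreement dispose of scorer bias and inconsistency, and testing by mouse avoids pseudoreplication. The same fluorophore and optics remove the obvious imaging differences. I'm comfortable with the 25% as a difference in scored morphology.

Could the thalamic axons nevertheless make as many synapses, or more? The threshold is relative to the shaft, so a 0.6 µm terminal counts on an axon that appears 0.3 µm wide and is missed on one that appears 0.45 µm wide. If thalamic shafts are thicker, identical terminals would drop out of their count. Synapses also occur on stretches with little or no swelling, a large bouton can contact several spines, and some swellings hold a mitochondrion with no synapse at all. Findings on how often this happens are mixed, with some labs seeing a close match between swellings and synapses. A cytosolic fill can't distinguish these cases, and both scorers would make the same mistakes.

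The discrepancy needn't be large. If cortical axons made one synapse per counted bouton and thalamic axons made 1.25, the difference would vanish, and anything higher would reverse it. I don't know the true ratios for these layer 1 projections, but multisynaptic boutons are a familiar feature of thalamocortical axons, so I can't dismiss a gap that small. More mice wouldn't resolve it. That would take synapse counts along labelled lengths of both axon types, shafts included, ideally by volume electron microscopy, which is more than a routine service needs.

The synapse claim therefore carries a real risk of being wrong even in direction. I'd report that the cortical axons have 25% more morphologically defined boutons per 100 µm, give the criterion, and state that synapse density was not measured.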